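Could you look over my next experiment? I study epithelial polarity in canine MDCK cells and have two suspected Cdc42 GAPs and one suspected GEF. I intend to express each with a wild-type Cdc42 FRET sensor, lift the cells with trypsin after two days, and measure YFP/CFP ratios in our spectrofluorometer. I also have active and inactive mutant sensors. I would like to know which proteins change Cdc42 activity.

Test the harvest first. Trypsinization alone can switch a sensor from almost fully on to baseline, leaving GAPs nothing to reduce. Overexpressed TC10 behaves this way in HEK293T cells, although your system may differ.

Measure the ratio, R, for wild-type and mutant sensors in both attached and trypsinized cells. Within each preparation, calculate (R_wild-type − R_inactive)/(R_active − R_inactive). If lifting moves this from near one toward zero, assay your two GAPs on intact monolayers beside a known GAP. Use the trypsinized cells for your GEF, where the low starting point lets an increase show.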